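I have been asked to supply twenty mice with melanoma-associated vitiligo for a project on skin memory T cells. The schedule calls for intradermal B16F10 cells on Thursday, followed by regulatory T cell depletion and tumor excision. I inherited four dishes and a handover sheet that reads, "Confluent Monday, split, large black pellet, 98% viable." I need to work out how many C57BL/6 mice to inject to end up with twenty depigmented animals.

That black pellet from confluent dishes matters more than my mouse count. Crowded B16F10 cells darken, turn dendritic and form tumors poorly, which also weakens vitiligo induction. The 98% only tells me that they are alive.

I will postpone Thursday and thaw another vial. I'll split it first at 50–60% confluence and passage it three to five times, always below 80%. At each spin I want a gray or white pellet, and a black one means starting again. Then I'll inject 2 × 10^5 live cells per mouse from a suspension that is at least 95% viable and has spent under an hour on ice.

On day 4, over 90% of the mice should have tumors exceeding 2 mm. I'll record now that those under 2 mm are excluded before depletion. My starting number is therefore twenty divided by 0.9, divided again by our usual vitiligo fraction.

The evidence on color comes from one laboratory, so I cannot calculate how many extra mice would compensate for dark cells. I'll log pellet shade beside our tumor diameters.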